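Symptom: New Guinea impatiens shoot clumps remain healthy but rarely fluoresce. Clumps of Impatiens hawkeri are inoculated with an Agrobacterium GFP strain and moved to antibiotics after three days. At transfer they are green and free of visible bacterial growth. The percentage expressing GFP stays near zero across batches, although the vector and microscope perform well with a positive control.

Tissue that is still clean on day three may tolerate longer co-culture. Bud clusters of the related I. walleriana need six or seven days, so an early stop can make usable material look untransformable. Whether I. hawkeri behaves similarly must be checked.

Action: Test duration before adding wounding or vacuum.

1. Drain inoculated clumps and set them on agar-free filter paper with about 40 µL of inoculation medium per 100 mm dish. On I. walleriana, such dryness limits overgrowth for up to ten days. Simply leaving wet plates longer risks losing them.
2. Assign four plates of ten clumps each to three, five, six, seven and nine days, in darkness at 24°C. Watch for desiccation.
3. Record GFP-positive clumps as a percentage of all those inoculated, on the same day after inoculation. Note browning and overgrowth too.
4. Repeat, then take the shortest duration with near-maximal expression and healthy shoots.

Caution: Some plants do best at three days, and others are overgrown by four. Keep the short schedule if extending it brings no gain.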